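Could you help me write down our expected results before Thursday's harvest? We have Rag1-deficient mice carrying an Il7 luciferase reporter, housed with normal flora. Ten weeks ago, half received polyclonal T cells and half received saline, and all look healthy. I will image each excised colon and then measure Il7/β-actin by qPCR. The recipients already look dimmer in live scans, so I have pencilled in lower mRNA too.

Predict less light but modestly higher Il7/β-actin. T cells consume the surplus IL-7 that expanded the epithelium, leaving fewer cells to glow. That loss largely cancels in qPCR, because Il7 and β-actin RNA disappear together. Consumption also apparently relieves IL-7 receptor-dependent repression of Il7, raising expression in the remaining cells.

On Thursday, save sections to estimate epithelial cell number. Divide the fold change in colon light by the fold change in that number, and see whether it moves with qPCR. Results from other labs are mixed, so this check matters.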